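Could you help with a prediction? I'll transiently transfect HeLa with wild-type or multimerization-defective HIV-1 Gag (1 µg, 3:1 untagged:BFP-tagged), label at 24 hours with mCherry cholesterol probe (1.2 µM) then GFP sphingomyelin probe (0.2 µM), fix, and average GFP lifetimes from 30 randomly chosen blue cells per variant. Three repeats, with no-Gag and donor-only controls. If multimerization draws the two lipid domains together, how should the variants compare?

Let's start with distances. GFP transfers energy to mCherry with a Förster radius of about 5 nm, so probes on intermingled or touching domains can shorten the donor lifetime, while those tens of nanometres apart cannot.

Could we run out of probe? Even 0.2 µM supplies roughly 10^14 molecules per millilitre, against perhaps 10^12 to 10^13 bound per dish, so depletion is unlikely. The probes recognize different lipids, and lifetime is largely independent of how much donor binds.

Could averaging hide the change? If Gag reorganizes roughly 5 to 20% of donors, and those gain 20% transfer efficiency, we lose about 25 to 100 ps from a 2.4 ns lifetime. That is modest but plausibly measurable across these cells, although a null result would not exclude local mixing.

We therefore expect wild-type Gag to give a shorter mean GFP lifetime, meaning higher FRET, than the multerimization-defective variant. The mutant should sit near the no-Gag control, and donor-only cells should have the longest lifetime, because some probes will be neighbours even without Gag.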